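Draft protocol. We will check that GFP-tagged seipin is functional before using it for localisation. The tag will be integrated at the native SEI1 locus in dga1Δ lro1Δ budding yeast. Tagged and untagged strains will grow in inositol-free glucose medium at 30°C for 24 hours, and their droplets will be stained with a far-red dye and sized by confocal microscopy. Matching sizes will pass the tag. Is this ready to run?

Comments. The usual worry is plasmid overexpression, but integration at the native locus disposes of that. My concern is that the tag passes by showing no difference while the protein has little to do. A weakened component can keep up with light work, and so look sound. In the fungus Trichoderma, strains with altered protein processing can resemble their parent as young germlings and stand out after days of induction, probably because processing limits output only when secretion is heavy.

Your cells make no triacylglycerol, so their droplets depend on steryl esters. At 30°C these droplets are few and small, and even deleting seipin changes little. You could therefore approve a tag that cripples it. Growth at 37°C raises steryl ester content and droplet number and makes seipin loss obvious, probably in part through the extra load. Revise as follows.

1. Add sei1Δ in the same background, and use three biological replicates.
2. Inoculate at OD600 0.1 and shake at 37°C for 24 hours, keeping a 30°C set. Confirm viability and stationary phase.
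3. Compare whole size distributions, using about 1,500 droplets per strain.
4. Pass the tag only if it matches the untagged parent at 37°C, the parent gains droplets, and sei1Δ is clearly abnormal.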